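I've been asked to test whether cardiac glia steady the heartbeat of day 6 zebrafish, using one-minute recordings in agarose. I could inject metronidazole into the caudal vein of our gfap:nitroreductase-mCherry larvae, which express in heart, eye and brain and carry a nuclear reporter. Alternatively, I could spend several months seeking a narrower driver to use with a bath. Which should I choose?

The second option assumes that only genetics can separate two susceptible tissues. Yet killing also takes sufficient exposure, and tissues at different distances along a flow needn't receive the same peak.

Here the heart lies directly downstream of the needle. My hundredfold dilution estimate for the whole larva probably understates what it gets, while knowing that the drug enters brain tissue tells me nothing about how much arrives. Trusting those objections could cost me months.

I'll inject, since this route can deplete heart cells without measurable retinal loss under the same promoter. I'll compare single and daily injections over days 3 to 5 with matched vehicle, count cardiac reporter nuclei on day 6, and keep the mildest schedule that works. Partial neural loss remains possible, so I'll measure retinal mCherry and inspect the brain before interpreting any rhythm.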